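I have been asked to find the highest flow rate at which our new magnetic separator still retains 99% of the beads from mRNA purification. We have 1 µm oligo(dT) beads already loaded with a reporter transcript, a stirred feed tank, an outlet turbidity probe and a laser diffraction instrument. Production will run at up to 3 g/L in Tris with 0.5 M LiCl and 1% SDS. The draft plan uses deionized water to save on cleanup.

First, I must switch the test liquid to production buffer. I would have expected charged beads to stay apart best without salt, but loaded beads can grow into 3–6 µm agglomerates within minutes in water, however vigorous the stirring looks. In this salty SDS buffer they stay near 1.1 µm. Agglomerates are easier to capture, so water could lead me to approve a flow that loses single beads.

Before each run I will probe-sonicate 0.4 L portions for one minute at about 50 kW/m³. I will size them immediately and every five minutes while stirring, with a microscope check. The 3 g/L feed goes first because concentrated beads agglomerate fastest.

Then I can step up the flow, sizing the feed throughout. Growth would lower turbidity at constant bead mass and flatter my retention figure, so any drift means sonicating and repeating.

RNA probably links the beads and SDS probably protects them, but that is an inference from one bead type. My own size readings will tell me whether ours stay single.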